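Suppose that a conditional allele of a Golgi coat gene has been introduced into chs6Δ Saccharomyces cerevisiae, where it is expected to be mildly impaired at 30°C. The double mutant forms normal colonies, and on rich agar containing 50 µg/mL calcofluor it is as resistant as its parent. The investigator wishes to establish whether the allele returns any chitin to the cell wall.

Resistance on rich agar does not exclude partial restoration. Nor would inhibition at 100 µg/mL prove it, because other defects can sensitize trafficking mutants to that much dye. Keep the dose near 50 µg/mL and move to neutral synthetic complete medium, which reportedly increases chitin production.

Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. After cooling, add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to keep calcofluor soluble, and then add the dye. Prepare dye-free plates too.

Spot tenfold dilutions alongside wild type, chs6Δ, and its apl2Δ (strong), apl6Δ (weak) and apl1Δ (nonspecific) derivatives. Score after two and three days at 30°C. Because support is sparse and drawn from one background, first establish the lowest dose that reveals the weak control and spares the nonspecific one.

Reproducible, dye-dependent inhibition relative to chs6Δ makes the allele a candidate. Confirm it by measuring the N-acetylglucosamine that chitinase releases from alkali-extracted cells, with the parent assayed in parallel.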